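To get a gene into cells, you choose a vector dose, usually from a calibration on ordinary cells. One vector coat is said to use either of two receptors, but the calibration mostly reflects the better one. Human cells carrying only the other receive far less than you predicted.

Or take antifungal peptides. Salt weakens some, so people raise every dose tenfold on moving from buffer to growth medium. A peptide that keeps its potency, probably in part through salt tolerance, then stops the growth you meant only to slow. Both rules carry the properties of their original subjects into cases that lack them.

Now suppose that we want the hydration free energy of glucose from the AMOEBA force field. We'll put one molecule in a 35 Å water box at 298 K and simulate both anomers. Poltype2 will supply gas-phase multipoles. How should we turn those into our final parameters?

Here too a borrowed number awaits us, and it will treat our molecule like those it was fitted to. Custom scales hydroxyl oxygen quadrupoles to 0.6–0.7. Small alcohols are our ordinary cells, and glucose is the unusual target. In glucose, it happens, scaling leaves hydrogen bonding too weak at all five hydroxyls, making hydration 4–6 kcal/mol less favorable than the usual, uncertain reference of −25.5.

So keep the oxygen quadrupoles at 100%, leave the hydrogens unscaled, and check that the software hasn't already reduced anything. Weight the anomers 36% α and 64% β. Full quadrupoles worsen diffusion in concentrated solutions, but for our lone molecule, use them.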